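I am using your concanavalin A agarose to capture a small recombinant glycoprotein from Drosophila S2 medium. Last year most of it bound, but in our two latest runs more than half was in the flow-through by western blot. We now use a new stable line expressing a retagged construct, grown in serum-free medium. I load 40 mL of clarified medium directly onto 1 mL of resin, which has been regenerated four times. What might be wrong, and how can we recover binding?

My best bet is competition from the medium, so buffer-exchange it before loading. These are the causes I would consider, in order:

1. Serum-free insect media contain sugars and often yeast extract components that compete for Con A. Dialyse or diafilter into 20 mM Tris, pH 7.4, with 0.5 M NaCl and 1 mM each of calcium chloride and manganese chloride.
2. Regeneration may have stripped essential metals or damaged the lectin. Re-equilibrate with ten volumes of that buffer, avoid EDTA, and replace the resin if binding stays poor.
3. The new line may produce enough glycoprotein to overload the resin. Use more resin, and mix gently for two hours or overnight at 4°C.
4. Retagging may have removed or masked a glycosylation site. Check the construct and digest the flow-through with PNGase F. A small shift confirms N-glycans, while no shift suggests they are missing.

To separate these quickly, test 0.5 mL each of untreated and dialysed medium on 50 µL of old and fresh resin, then blot the unbound fractions. Improvement with dialysis implicates the medium, and improvement with fresh resin implicates regeneration. Good binding throughout suggests overloading or too little contact time, while poor binding throughout points to the protein. In that case, purify through the tag or by ion exchange.

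Keep your flow-throughs, since you can dialyse and reload them.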